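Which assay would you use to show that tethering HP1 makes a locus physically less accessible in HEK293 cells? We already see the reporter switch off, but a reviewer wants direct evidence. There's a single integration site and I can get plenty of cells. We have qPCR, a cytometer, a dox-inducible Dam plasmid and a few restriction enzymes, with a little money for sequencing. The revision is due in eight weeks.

I would use restriction enzyme accessibility in isolated nuclei, read by qPCR. It measures physical access directly, suits a single integration and should take about three weeks.

- Choose two or three sites across the promoter and near the tethering sequence. Use enzymes insensitive to CpG methylation, since HP1 recruitment can bring DNA methylation that would mimic protection.
- Compare tethered HP1 with the DNA-binding domain alone in three independent experiments, confirming silencing by cytometry.
- Prepare nuclei in cold buffer with 0.1% NP-40. Digest about a million per reaction at 37°C for 30 minutes, piloting 0, 10, 50 and 200 units. Stop with EDTA, SDS and proteinase K, then purify the DNA.
- Amplify across each site and normalise to a nearby amplicon without one. Include an active housekeeping promoter, a silent locus and purified DNA, which should cut almost completely.

Plot the fraction cut against enzyme dose, because a single saturating dose can hide protection. You want reduced cutting at the reporter with the control loci unchanged.

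If the sites are inconvenient or the result is unclear by week three, send ATAC-seq libraries, mapping to a genome that includes your construct. Keep Dam for a specific request for evidence in living cells, as leaky expression and saturation could take the whole eight weeks to sort out.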